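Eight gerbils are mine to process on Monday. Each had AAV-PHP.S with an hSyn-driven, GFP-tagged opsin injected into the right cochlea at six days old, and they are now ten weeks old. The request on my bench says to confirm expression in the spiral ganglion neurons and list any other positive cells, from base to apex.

I should expect inner hair cells on that list. After neonatal delivery of this capsid, hSyn can leave most of them labelled along with the neurons. Our usual thin mid-modiolar sections would show so few that I could overlook it. I'll therefore orient each decalcified cochlea so the blade runs perpendicular to the modiolus and take 220 µm slices, keeping hair cell rows and their neurons together. With GFP, calretinin and parvalbumin staining, I can then count positive and total cells of both kinds, turn by turn, in confocal stacks.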